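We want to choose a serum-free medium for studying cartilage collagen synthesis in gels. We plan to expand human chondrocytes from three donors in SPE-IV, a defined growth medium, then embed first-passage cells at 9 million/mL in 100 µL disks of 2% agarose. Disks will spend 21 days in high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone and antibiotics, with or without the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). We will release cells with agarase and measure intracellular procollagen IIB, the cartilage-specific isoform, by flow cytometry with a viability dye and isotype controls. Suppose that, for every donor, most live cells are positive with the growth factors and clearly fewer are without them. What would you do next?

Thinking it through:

Intracellular procollagen reflects both how fast it is made and how long it stays in the cell, so a bright signal could in principle mean stalled secretion. The usual cause is too little ascorbate, which leaves the chains underhydroxylated and poorly folded. You supply a stable form in both media, however, so retention is an unlikely explanation for the difference.

Recovery from the gel could also skew the percentages, since agarase digests agarose but leaves the matrix around cells. Each disk starts with 900,000 cells, so even partial recovery gives plenty to count. The cells most likely to be lost in clumps are those making the most matrix, which would tend to shrink the growth factors' advantage. Modest selective loss also has little leverage: if eighty of every hundred cells were positive, losing ten cells of either kind would leave between 78 and 89 percent positive. Your viability dye separately keeps sticky dead cells out of the comparison.

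Antibody background deserves a thought because stimulated cells can be larger and more autofluorescent. Isotype controls account for much of that, although they do not test binding to related procollagens. Weak cross-reaction would tend to add a dim signal, and it would be a strained explanation for most cells turning positive when early-passage chondrocytes, held rounded and given these factors, are well placed to make IIB itself.

Finally, factors carried over from SPE-IV would be shared by both groups and diluted over three weeks. Three donors cannot describe the whole population, but each serves as their own control, and a clear difference in all three is reasonable grounds for choosing between two media.

I would take that result at face value, with good confidence. Go ahead as planned, adopt the medium containing BMP-2 and TGF-β3 at the tested concentrations, and begin your collagen synthesis experiments in it.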